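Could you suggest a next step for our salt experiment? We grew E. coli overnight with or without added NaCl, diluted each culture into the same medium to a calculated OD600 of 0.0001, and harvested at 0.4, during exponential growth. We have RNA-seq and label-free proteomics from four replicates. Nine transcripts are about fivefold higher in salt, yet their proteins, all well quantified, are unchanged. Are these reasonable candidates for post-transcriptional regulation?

Yes, they are. I would hesitate if you had harvested one or two doublings after a stationary inoculum, because an untreated overnight can accumulate the very proteins a treatment induces and pass them on, hiding the response. Your cultures grew 4,000-fold, or about twelve doublings, so the inoculum supplied only 0.025% of the harvested biomass. Even a twentyfold starting excess would be negligible.

Go ahead with the usual follow-up. Confirm the nine protein ratios with targeted measurements, then use ribosome profiling and a degradation time course to distinguish reduced translation from faster turnover.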